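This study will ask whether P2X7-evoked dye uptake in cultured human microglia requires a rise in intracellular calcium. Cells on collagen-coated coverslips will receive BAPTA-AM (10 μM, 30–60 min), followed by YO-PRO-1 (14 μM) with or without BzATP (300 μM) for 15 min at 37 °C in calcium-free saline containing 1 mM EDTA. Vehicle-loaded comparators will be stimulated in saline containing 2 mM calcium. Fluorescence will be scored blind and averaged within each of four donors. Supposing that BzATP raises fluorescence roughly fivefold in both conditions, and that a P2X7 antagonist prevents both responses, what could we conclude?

We would conclude that P2X7-evoked YO-PRO-1 uptake in these microglia does not require a rise in intracellular calcium. Block by the antagonist assigns both responses to P2X7, and the response persists when calcium is both removed outside and buffered inside.

Incomplete chelation would mislead us only if BzATP could still generate a substantial calcium signal, and there is little to supply one. P2X7 raises calcium mainly through influx, and calcium-free saline with 1 mM EDTA leaves free external calcium at roughly resting cytosolic levels or below. Any release from internal stores would be finite, could not be replenished from the bath, and would meet BAPTA, which accumulates in cells well above its loading concentration. A small residual transient is not a credible explanation for 15 minutes of uptake matching that seen with 2 mM calcium available.

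We will report the paired responses for each of the four donors and interpret a preserved, roughly fivefold increase as calcium-independent dye uptake under these conditions.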